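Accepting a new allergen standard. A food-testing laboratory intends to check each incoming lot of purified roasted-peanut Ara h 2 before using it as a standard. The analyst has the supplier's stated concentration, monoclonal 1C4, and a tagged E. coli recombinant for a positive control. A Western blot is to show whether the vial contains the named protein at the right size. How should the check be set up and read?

The lot must be tested in reduced form. Without reduction, 1C4 does not detect Ara h 2 purified from roasted peanuts on a Western blot, although it does detect the recombinant.

Because Ara h 2 is rich in disulfides, an analyst may leave out reductant to protect the epitope and take the control band as proof that this was safe. An authentic lot would then appear empty or mislabeled and might be rejected. The control establishes that the antibody and detection reagents work. It does not establish that they can detect the natural protein in that buffer.

The procedure is as follows.

1. Prepare 4× sample buffer containing 200 mM Tris, 300 mM dithiothreitol (DTT), 4% SDS, 40% glycerol and bromophenol blue.
2. Withdraw a test portion of the lot and combine three parts with one part buffer. Treat the control likewise.
3. Heat for 10 minutes at 95 °C. Heating is no substitute for the DTT.
4. Load 2 µg of purified protein per lane, include a molecular weight marker, and run the gel.
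5. Transfer to nitrocellulose and block the membrane.
6. Incubate with 1C4 diluted 1:1,000.
7. Wash, apply a suitable alkaline phosphatase secondary antibody, wash again and add colorimetric substrate.
8. Look for the natural isoforms near 16–18 kDa.

Why 1C4 needs the natural protein reduced is unknown. An altered net charge is one possibility, and an epitope hidden by a disulfide-dependent structure left by roasting or purification is another. The non-reduced protein is certainly present, since it stains with Coomassie at the expected size and is strongly detected on blots by pooled IgE from peanut-allergic patients.

There is no need to compare buffers for each delivery. Specify DTT in the receiving procedure, and assess every lot's identity from its reduced lane.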